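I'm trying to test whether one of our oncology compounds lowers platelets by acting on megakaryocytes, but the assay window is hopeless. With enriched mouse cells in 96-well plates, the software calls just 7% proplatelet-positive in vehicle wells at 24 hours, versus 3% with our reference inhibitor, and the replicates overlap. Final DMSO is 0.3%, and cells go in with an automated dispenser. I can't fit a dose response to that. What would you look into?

I'd first suspect that the dispenser is damaging the cells, since mature megakaryocytes are large, sensitive to shear and quick to settle. Before another run, though, score some existing images blind by hand. If you get 25% where the software gets 7%, fix the analysis first.

1. Compare dispensing with hand plating through wide-bore tips, checking cell number, size and viability afterwards. If hand plating wins, use the widest tubing and slowest workable speed, and keep the reservoir gently mixed.
2. Check the medium, especially for adult marrow cells, which often extend poorly in serum without hirudin at 100 U/mL throughout culture. Try maturing in serum, then switching to serum-free DMEM straight after enrichment, keeping TPO at 50 ng/mL (hirudin is then optional). This can raise the 24-hour yield, apparently by holding cells in G1, when proplatelets form. It doesn't help in every lab, so compare absolute counts and viability against serum wells. Keep a serum condition for your compound too, since starvation could mask cell cycle effects. E13.5 fetal liver usually gives a larger window if you don't need adult cells.
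3. Compare 0, 0.1 and 0.3% DMSO. Your level may be tolerated, but aim for 0.1% or less, matched across wells, and predilute compounds in medium.
4. Look at timing and density. Image at about 6, 12, 24 and 48 hours with 1,000 to 3,000 cells per well, filling the edge wells with PBS. Image live, as washing removes proplatelets.
5. Inspect the segmentation. Thin shafts are easily missed or out of focus, and small contaminating cells inflate the denominator. Use a size gate and a short z-stack, and try proplatelet area per megakaryocyte as the readout.

One plate crossing plating method, final medium and DMSO in quadruplicate takes 48 wells and should identify the main loss. Then retest the best condition with a fully effective dose of your reference inhibitor. I'd want vehicle at around 20% or more, several hundred cells scored per dose, and clearly separated controls before fitting curves.

Also treat progenitors throughout differentiation and measure CD41/CD42d-positive cell numbers, ploidy and viability by flow. Many oncology drugs lower platelets at that earlier stage, which a 24-hour proplatelet assay would miss, and this gives you a dose response to pursue even if the imaging window stays narrow.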